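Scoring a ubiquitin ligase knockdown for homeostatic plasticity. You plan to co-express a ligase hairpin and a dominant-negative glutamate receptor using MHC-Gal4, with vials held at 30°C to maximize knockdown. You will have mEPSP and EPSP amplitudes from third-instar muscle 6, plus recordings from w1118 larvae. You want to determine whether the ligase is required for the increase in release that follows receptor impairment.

These recordings reflect the driver stock and rearing temperature as well as your transgenes. At 30°C, the driver alone gives mEPSPs about 35–40% smaller and quantal content about 50% higher than wild type. At that temperature, compensation for the dominant negative also fails without any ligase knockdown. This design could therefore implicate an irrelevant gene.

Rear at 25°C if knockdown suffices, since compensation is complete there. Include driver heterozygotes with a neutral hairpin, the dominant negative alone, knockdown alone, and transgene-only larvae to check against w1118.

Measure the driver's offset, which is still about a third in quantal content, then use the driver as baseline. When mEPSPs fall below its level, an unchanged EPSP means full compensation. Do not require quantal content to differ from both controls, because failing junctions can match w1118.

Repeat any 30°C failure at 25°C and confirm knockdown. Persistence argues against heat, whereas recovery could reflect less heat or less expression.

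Assign the ligase a role only if the defect holds against the driver and the dominant negative alone is compensated at that temperature.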